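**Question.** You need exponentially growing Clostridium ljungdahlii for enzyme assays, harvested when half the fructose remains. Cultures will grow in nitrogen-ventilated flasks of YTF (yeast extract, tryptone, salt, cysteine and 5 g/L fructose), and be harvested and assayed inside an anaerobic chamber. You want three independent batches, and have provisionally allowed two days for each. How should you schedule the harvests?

**Model answer.** Oxygen damage to the enzymes is the obvious concern, but the chamber deals with it.

The schedule treats remaining fuel as proof that cells are well fed. If another requirement fails first, deprivation gets recorded as the biology under study. Worm experiments risk this when auxin, added to remove a protein, also reduces their bacterial food by an unknown route. Here the extracts are the only metal source, and by half sugar the cells would have left exponential growth. All three batches would be mislabelled alike.

Specifically, this organism runs out of iron in YTF, and the two-day batch is a symptom. Add 8 mg/L ammonium iron(II) sulfate hexahydrate (20 µM), and expect completion in about one day. Set the harvest time from a supplemented pilot, confirming that CO₂ output is still rising exponentially at half sugar. Keep iron identical across batches, because it also shifts products from acetate towards ethanol.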